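Dear colleague,

Secretion trims only 5–10 kDa from amyloid precursor protein. On a brain blot, the secreted and full-length forms therefore run almost together, and an antibody to a domain they share lights up both. Call that band secreted protein and you may overestimate it.

People selecting self-cleaving DNA meet something similar. Intact strands, folded up in leftover salt, can migrate alongside the cut product and be harvested as catalysts. Heating without salt and rerunning sends them back to the full-length position. In each case, location was accepted as identity, although two species could occupy it. That brings me to your plan.

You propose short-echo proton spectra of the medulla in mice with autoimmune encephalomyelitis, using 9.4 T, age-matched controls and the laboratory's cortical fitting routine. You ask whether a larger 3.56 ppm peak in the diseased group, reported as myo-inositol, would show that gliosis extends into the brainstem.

Your peak is their band, and myo-inositol is the species you hope to find in it. Glycine resonates there too. In mouse lumbar grey matter it appears to dominate, making it the likelier source of an increase in this disease. The medulla also uses glycine as a transmitter, so I suspect you would overstate myo-inositol, though I can't assume the same proportions. The larger peak alone would not show gliosis.

You have no fold to melt away, so you need other spectral evidence. Fit both compounds from the start, covering myo-inositol's 4.06 ppm resonance. Then drop glycine and compare residuals at 3.45–3.65 ppm. If I am right, the medulla fit should suffer clearly more than a hippocampal one. Should myo-inositol mostly miss a 15% Cramér-Rao limit, call its change undetermined. Please also reserve tissue for astrocyte and microglial staining.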